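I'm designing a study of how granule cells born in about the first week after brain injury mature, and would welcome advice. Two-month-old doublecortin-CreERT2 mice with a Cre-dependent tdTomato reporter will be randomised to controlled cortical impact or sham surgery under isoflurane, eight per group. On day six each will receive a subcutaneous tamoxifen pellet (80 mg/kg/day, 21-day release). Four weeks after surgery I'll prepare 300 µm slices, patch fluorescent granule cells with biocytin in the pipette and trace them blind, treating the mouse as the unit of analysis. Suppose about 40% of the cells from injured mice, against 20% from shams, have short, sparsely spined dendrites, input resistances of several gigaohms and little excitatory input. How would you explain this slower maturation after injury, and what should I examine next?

A cell becomes red whenever it expresses doublecortin while tamoxifen is present. Doublecortin appears in late progenitors and persists for roughly two to three weeks, and the pellet supplies tamoxifen from day 6 to about day 27. A cell born ten days before surgery can therefore recombine on day 7 and be over five weeks old when patched. A cell born on day 3 will be 25 days old. A cell born on day 18 also meets tamoxifen, turns red and reaches the pipette at only ten days old.

That last cell would normally have short, nearly spineless dendrites, a resistance of several gigaohms and little excitatory input. It is on schedule, but its fluorescence does not distinguish it from a delayed first-week cell.

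The mixture of ages would matter little if it were the same in both groups, but cortical impact commonly kills existing immature neurons and stimulates the production of new ones. Moving from 20% to 40% requires the ratio of young to older labelled cells to rise about 2.7-fold. As a rough illustration, doubling the young cells while losing a quarter of the older ones would produce the entire result, and changes of that size are plausible.

The result therefore would not establish slower maturation. The likelier explanation is that injured mice contain a larger share of recently born labelled cells. The pellet should be replaced with one or two days of tamoxifen injections around day 6 or 7, although these will still label some cells born before injury. Birth dates can be established with BrdU or EdU during the first week, detected in the biocytin-filled cells, or with a retroviral label given on a defined day. A late thymidine-analogue pulse in pellet-treated mice would test directly whether the immature cells are simply young. Mechanisms of delay are worth pursuing only if cells of matched age still differ.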